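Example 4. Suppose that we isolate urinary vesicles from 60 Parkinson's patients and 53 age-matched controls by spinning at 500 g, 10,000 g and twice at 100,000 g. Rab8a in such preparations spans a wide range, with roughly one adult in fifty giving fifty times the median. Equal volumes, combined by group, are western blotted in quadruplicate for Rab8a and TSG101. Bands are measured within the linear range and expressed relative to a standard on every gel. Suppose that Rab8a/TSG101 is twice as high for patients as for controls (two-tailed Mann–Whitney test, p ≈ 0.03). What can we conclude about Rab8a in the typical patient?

Start with what was actually compared. Combining the preparations by group leaves you with one patient pool and one control pool, so the quadruplicates are repeat measurements of two tubes. A p of about 0.03 is what Mann–Whitney gives when all four readings of one tube exceed all four of the other. With your linear-range measurements and gel standard, that is reasonable evidence that the tubes differ, but it contains no information about variation between people.

That matters because a pool reports the arithmetic mean, and your distribution has a very long tail. Imagine that everyone sits at the median of 1, except for the occasional person at 50. One such person among 60 patients raises the pool to 109/60, or about 1.8, and two raise it to about 2.6. A single donor can therefore supply almost your whole effect. At one in fifty, there is roughly a 70% chance that the patient pool contains at least one, and a 34% chance that the control pool contains none. Those coincide about a quarter of the time, with no disease effect at all.

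Could dividing by TSG101 rescue this? It would if the extreme donors simply shed more vesicles, with TSG101 rising in proportion, but nothing here establishes that. If they have more Rab8a per vesicle, their contribution passes straight into the ratio.

You can conclude that this patient pool has about twice the Rab8a/TSG101 of this control pool, but not that Rab8a is raised in the typical patient. A general doubling and one or two extreme donors would give the same blot. To distinguish them, measure Rab8a and TSG101 in each person's preparation, using retained aliquots or fresh collections, and compare the distributions and medians of the 60 and 53 individual ratios.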